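Tracing amyloid clusters to their source is the purpose of adding an inhibitor that stops them forming on fibrils. Whatever membrane-damaging activity vanishes is assumed to come from that route. However, the inhibitor can also disarm clusters made from free protein, which are then assigned the wrong origin.

In sea urchin embryos, Smad6 is used to find which territory BMP signalling controls. Higher doses also suppress Nodal signalling, probably because the machinery is related, so the territory looks too large. Both tools remove more from the outcome than their labels promise.

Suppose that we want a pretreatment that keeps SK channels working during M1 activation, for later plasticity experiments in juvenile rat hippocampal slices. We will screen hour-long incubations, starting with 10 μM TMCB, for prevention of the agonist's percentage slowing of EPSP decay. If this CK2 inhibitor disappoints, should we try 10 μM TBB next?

This screen also scores a mixed outcome, so it can reward a compound for acting on the wrong process. Decay is the counterpart of membrane damage or embryonic territory, and TBB's extra action is to slow it even when SK is blocked. TMCB can slow it too, though less. With little room left for the agonist, TBB could win the screen while SK remains inhibited, and percentage scores would conceal why. The plasticity experiments would then rest on protection that never existed.

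Findings vary among laboratories, so check raw baselines and wash TBB in after apamin. Above all, change the screen. Compare vehicle, both CK2 inhibitors and 100–200 nM Go6976, which inhibits the competing PKC pathway. Record tail currents at baseline, in agonist and in 100 nM apamin, and choose the pretreatment that best preserves apamin-sensitive current during M1 activation.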